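Whenever success takes several steps, evidence from an early one tends to exaggerate it. Consider plant geneticists asking whether a second mutation restores DNA repair. Chromosomes can look whole in the first meiotic division and fall to pieces in the second, probably because sister chromatids hold the fragments in place until they part.

Or consider the P2X7 receptor, which can open a large membrane pore. Entry of the small dye ethidium is often accepted as proof, yet some cells admit ethidium while excluding a larger dye. In both fields, the specimen passes an easy test and would fail the harder one that matters.

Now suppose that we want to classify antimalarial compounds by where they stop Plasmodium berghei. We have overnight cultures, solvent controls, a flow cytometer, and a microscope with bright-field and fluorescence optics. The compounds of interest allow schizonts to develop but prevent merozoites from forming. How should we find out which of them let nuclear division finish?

You might reach for a fluorescent DNA dye, but separating DNA is our easy test. This parasite segregates chromosomes within an unbroken envelope, and its last nuclear division comes with segmentation. Distinct spots are thus like the whole-looking chromosomes or the ethidium signal: they can appear although the final requirement is unmet. We could clear a compound of blocking division when it does exactly that.

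So do not call Hoechst foci nuclei, since several may lie in one. Count foci and Giemsa nuclei separately at the same late time, in 100 schizonts per stain and condition, in three experiments. Bin both as 2–5, 6–10 and more than ten, and compare with controls within each stain. Normal DNA content by cytometry, with many foci but few nuclei, suggests a failed last division. Giemsa can merge crowded nuclei, however, so image the envelope before you assert it.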